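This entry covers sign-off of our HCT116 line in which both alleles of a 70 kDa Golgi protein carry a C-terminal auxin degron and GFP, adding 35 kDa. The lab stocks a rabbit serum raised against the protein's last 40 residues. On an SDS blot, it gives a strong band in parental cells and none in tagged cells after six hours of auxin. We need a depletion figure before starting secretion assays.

The usual approach scores the empty lane as complete depletion, but that lane could be empty with nothing degraded. A tail serum may depend on the free terminal carboxyl group, which fusion removes and boiling cannot restore. How often this happens is unknown, so test each serum.

1. Load parental cells, untreated tagged cells and auxin-treated tagged cells. The untreated tagged lane reveals whether the fusion is detectable.
2. Probe duplicate blots with the serum and an antibody against a distant region. Anti-GFP also works, but misses untagged protein.
3. Require a band near 105 kDa without auxin. This matters most, because only a visible band can be seen to fall. If neither antibody finds it, expression is unconfirmed.
4. If only the second antibody finds it, reserve the serum for detecting leftover native protein.
5. Dilute untreated tagged lysate to establish the linear range and detection limit. Parental lysate contains no fusion and cannot substitute.
6. Inspect smaller bands, since cleavage can free a domain from its degron.
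7. Report 1 − (treated / untreated), using loading-normalised signals from an antibody that passed step 3.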